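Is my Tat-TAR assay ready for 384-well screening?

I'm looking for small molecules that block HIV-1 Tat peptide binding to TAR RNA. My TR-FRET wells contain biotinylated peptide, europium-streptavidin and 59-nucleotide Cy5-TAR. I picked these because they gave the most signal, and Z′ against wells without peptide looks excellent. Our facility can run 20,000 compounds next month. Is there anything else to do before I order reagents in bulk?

Your Z′ uses wells without peptide, so nothing yet shows that the signal can be competed away. With Tat-TAR, streptavidin detection can stay bright despite an enormous competitor excess, and moving biotin to the RNA doesn't restore specificity. Full-length TAR also retains considerable signal without its bulge.

Buy small amounts of N-terminally FLAG-tagged Tat peptide, europium anti-FLAG and a 31-nucleotide 5′-Cy5 hairpin first. Incubate the partners at 50 nM each for 30 minutes, add 2.5 nM antibody, and read the 665/615 nm ratio 30 minutes later. Expect only around five to ten times background, with tenfold competitor removing roughly two thirds of the signal.

Behavior may differ in your buffer, so challenge both formats. Swapping in bulgeless RNA or arginine-substituted peptide should send the ratio toward background. Unlabeled wild-type partners should compete, whereas their mutant versions should not.

Optimize a format that passes, then recalculate Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂| from uninhibited and competitor wells. Place the bulk order when it clears 0.5.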